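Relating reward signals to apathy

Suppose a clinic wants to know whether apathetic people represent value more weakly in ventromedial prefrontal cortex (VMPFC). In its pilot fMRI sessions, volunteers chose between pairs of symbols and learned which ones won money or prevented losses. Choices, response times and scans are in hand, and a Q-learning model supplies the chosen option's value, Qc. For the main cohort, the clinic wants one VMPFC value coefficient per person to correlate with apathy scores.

During learning, confidence rises with chosen value, and VMPFC activity correlates with both. A coefficient fitted to Qc alone can therefore absorb confidence, and an apparent valuation deficit could really concern how sureness is represented. Accuracy and response time cannot fill the gap. Equally accurate people, for instance, feel surer when seeking gains than when avoiding losses.

Change the task before recruiting. After every choice and before feedback, ask for the probability, from 50% to 100%, that the better symbol was chosen. Z-score Qc and confidence within participant and run, keeping gain and loss trials together. Then let both modulate one cue regressor in a general linear model, with serial orthogonalisation disabled:

Cue response = b0 + b1 × z(Qc) + b2 × z(confidence).

Model the response, rating and feedback separately. In an independent VMPFC mask, test each slope against zero and compare them with a paired t-test. Relate both to apathy, and speak of value coding beyond confidence only if b1 survives. Check how strongly the predictors correlate, because heavy overlap makes individual coefficients imprecise.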